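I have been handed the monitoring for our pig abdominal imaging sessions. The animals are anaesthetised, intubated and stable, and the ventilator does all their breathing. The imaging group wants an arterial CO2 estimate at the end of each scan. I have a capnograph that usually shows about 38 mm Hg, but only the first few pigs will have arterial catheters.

That 38 probably runs low, and I shouldn't treat the shortfall as fixed dead-space dilution. In adult humans, allowing time for gas mixing and slow emptying removes the average gap. I'll set 10 breaths per minute at an inspiratory-to-expiratory ratio of 1:2, hold end-inspiration for 10 seconds, read the end of the first 4-second exhalation, then restore the settings. Human readings average 1–2 mm Hg above arterial, with a standard deviation near 3. That evidence is thin and may not transfer, so I'll check against blood drawn just before the hold in the catheterised pigs.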